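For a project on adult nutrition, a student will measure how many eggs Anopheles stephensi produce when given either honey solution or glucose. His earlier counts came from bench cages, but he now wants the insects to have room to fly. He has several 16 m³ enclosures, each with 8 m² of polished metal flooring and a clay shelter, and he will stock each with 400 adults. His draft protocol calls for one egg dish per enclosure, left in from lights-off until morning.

**1. What should he reconsider before starting, and why?**

He should not assume that a fully dark night will bring the eggs to the dish. Its relative Anopheles gambiae often lays on the reflective floors of large dark cages, probably because the surface resembles water and the dish is easy to miss. The remedy in that species is a dim light aimed all night at a dish near the shelter. If his females also scatter their eggs, he could read a collection failure as poor nutrition. Faint lighting of the whole room would not distinguish the dish, and a dark card beneath it may give little contrast without light.

**2. How should he carry out a lit collection?**

Two to three days after the blood meal, he covers a water-soaked sponge with filter paper in a dish about 16 cm in diameter. Before dusk he places it next to the shelter, preferably within reach of the entrance. He directs a cool lamp onto it at the lowest level that makes it stand out, keeping stray light off the metal. The lamp must burn through the entire dark period while the room follows its ordinary schedule, so he confirms that the timer cannot cut its supply. Next morning he retrieves the dish, turns off the lamp and examines the floor.

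**3. How can he establish that this suits his species?**

The evidence is only practical experience with gambiae at a single site, so he must validate it first. He alternates dim settings and no lamp across comparable collections, cleaning marked floor patches each time. If these total 0.5 m², he multiplies their egg count by 16 to estimate floor eggs. He then calculates

capture fraction = dish eggs / (dish eggs + estimated floor eggs).

He chooses the lowest setting with a high fraction and applies it to both sugar treatments. He also checks hatching in about 200 eggs after three days against his colony's normal rate. Should no setting work, he can try covering the floor with matte material.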